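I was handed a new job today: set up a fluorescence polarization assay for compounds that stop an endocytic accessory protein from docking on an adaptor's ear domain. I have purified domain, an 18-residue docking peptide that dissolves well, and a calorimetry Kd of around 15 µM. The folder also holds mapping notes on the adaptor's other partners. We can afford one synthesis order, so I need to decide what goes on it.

My instinct is to label our peptide, but 1 µM protein would bind only about 6% of it, and the dye could make it insoluble. The tracer only needs to occupy the same site. I'll search those notes for partners disrupted by the same pocket mutations, then label the tightest one likely to stay soluble, keeping its proven boundaries. Ours gets ordered unlabeled. After checking tracer solubility and Kd, I'll bind about half the tracer and titrate ours in. Polarization should fall toward the free-tracer value, validating the substitute and giving me my positive control.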